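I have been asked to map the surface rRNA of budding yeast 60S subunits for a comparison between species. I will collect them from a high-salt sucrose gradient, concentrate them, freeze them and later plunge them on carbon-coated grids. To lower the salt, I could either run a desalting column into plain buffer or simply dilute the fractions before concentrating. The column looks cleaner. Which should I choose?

The column would also strip out the sucrose, and that matters more to me than tidiness. Frozen human 60S subunits can clump and lose order in their outer rRNA when little sucrose is present, even on continuous carbon. Their core can still refine to about 2 Å, so a good resolution would give me no warning.

That evidence is limited and comes from salt-washed HeLa material, so for yeast it is only a risk. Still, I could end up presenting a preparation effect as a species difference.

Which stage needs the sugar is unsettled, so I want it there all along. The human amounts, about 12% in storage and 1.2% at plunging, are starting points that may not be best for yeast.

If my comparison comes to depend on a faint helix, I will split a pool between both routes, inspect duplicate grids for clumps, and compare maps from equal particle numbers at about 6 Å. Recovered density would implicate preparation, though no change would leave the question open.

I will dilute with sucrose-containing buffer and put a grid at about 1% in my first screen.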